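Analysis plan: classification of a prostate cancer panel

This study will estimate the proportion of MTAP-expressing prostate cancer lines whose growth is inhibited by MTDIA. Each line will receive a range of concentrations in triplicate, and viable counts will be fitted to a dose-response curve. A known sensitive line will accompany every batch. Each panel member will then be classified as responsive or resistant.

The primary endpoint will be the day-12 absolute IC50 in 20 µM methylthioadenosine (MTA), defined as the dose that halves the count relative to MTA-only wells. With MTA, prostate lines appear resistant at four to six days but respond at nanomolar doses by day 12, so an earlier endpoint would undercount responders. A faster reference line confirms drug activity only. Compounds will be renewed every 48 hours, with counting and replating every 96 hours. Negative results on days 4 and 8 will remain unclassified, and resistance will be assigned only from day-12 counts.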